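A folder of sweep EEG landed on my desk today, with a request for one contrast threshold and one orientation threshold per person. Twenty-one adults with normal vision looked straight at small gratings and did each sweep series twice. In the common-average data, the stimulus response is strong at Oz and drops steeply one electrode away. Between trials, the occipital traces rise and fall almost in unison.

Those traces moving in unison catch my eye: the neighbors share Oz's noise but little of its response. A common average leaves that noise largely standing, whereas a Laplacian should cancel much of it.

Once bad channels are mended, I'll subtract the average of Oz, O1, O2, POz and Iz from each channel and take thresholds from the best single electrode. The peak will shrink, but its z-score against surrounding frequencies should grow, making both thresholds more repeatable. I'll test that by checking how well the two series agree under each reference.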